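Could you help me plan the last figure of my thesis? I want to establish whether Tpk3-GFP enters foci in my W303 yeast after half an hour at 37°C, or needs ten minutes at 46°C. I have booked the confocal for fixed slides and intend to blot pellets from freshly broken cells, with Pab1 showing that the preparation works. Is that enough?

Add crosslinked pellets and live imaging. At 37°C, Tpk3-GFP gives fixed-cell foci without native enrichment, even when Pab1 pellets, so your blot could wrongly suggest that severe heat is required.

After the 37°C treatment, add formaldehyde to 1%, leave the culture in ice water for an hour, and quench with 0.1 M glycine before lysis. This makes enrichment detectable against an identically fixed unstressed control. Keep native fractionation for 46°C.

Since the fixative might be making the clusters, use that confocal booking for live stressed and unstressed cells at their treatment temperatures. Write "recruited at 37°C" only if warming induces live foci.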